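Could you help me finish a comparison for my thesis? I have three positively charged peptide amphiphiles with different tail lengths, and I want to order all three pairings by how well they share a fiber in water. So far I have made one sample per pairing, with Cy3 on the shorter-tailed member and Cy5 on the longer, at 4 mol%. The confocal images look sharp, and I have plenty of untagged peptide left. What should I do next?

Start by making each pairing with Cy5 on the shorter-tailed member. Dye placement alone can reshape the correlation histogram and move its mean, so your consistent rule does not ensure a fair comparison.

1. Score all six samples by zero-shift normalized cross-correlation per fiber, without pooling orientations. Give up ranking by images if reversal reorders the pairings or produces changes as large as their separation.

2. Premix untagged peptides in hexafluoroisopropanol, dry them, and dissolve them in dilute acid. Add base slowly until circular dichroism near 220 nm levels off, since residual micelles distort the next measurements.

3. Vary the mole fraction x of monomer A at constant total concentration. Using the pure signals θA and θB, compute θmix − [xθA + (1 − x)θB]. Values beyond replicate error point to mixing.

4. Dilute pure and equimolar fibers 100-fold into D2O, confirm that they survive, and track each monomer's fully deuterated fraction by mass spectrometry over minutes to days. Well-mixed partners approach similar kinetics.

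Report a qualitative order wherever steps 3 and 4 agree.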